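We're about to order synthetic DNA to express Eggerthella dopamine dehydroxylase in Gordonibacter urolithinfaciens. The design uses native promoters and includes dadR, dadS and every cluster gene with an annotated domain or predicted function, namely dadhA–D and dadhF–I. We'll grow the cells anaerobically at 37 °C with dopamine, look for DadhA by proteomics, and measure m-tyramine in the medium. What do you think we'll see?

Your rule for admitting a gene depends on whether a database has something to say about it. That measures how much attention its relatives have received. Whenever a cooperating set of genes is copied under such a rule, an unstudied member can vanish while the design still looks complete.

The casualty here is dadhE, which encodes a hypothetical protein. Because you retain dadR and dadhD, I expect you to detect DadhA. Because you lack dadhE, I expect no m-tyramine. The fault would probably lie in maturation or electron transfer, although the protein's role hasn't been demonstrated. With the enzyme plainly present, you might conclude that Gordonibacter can't support its activity, or start repairing a sound assay.

Change the order to the uninterrupted cluster, dadhA–I with dadR and dadS, on the principle that any neighbour induced by the substrate goes in. In this host, each of dadhD through dadhH is necessary, so the hypothetical gene and the unlikely-looking helicase-domain gene count as much as the chaperone and the two membrane ferredoxins. Neither the host's own machinery nor the catechin cluster's set replaces them. By contrast, dadhC has a convincing annotation as the membrane anchor and can be deleted. When the full construct arrives, judge it by m-tyramine formation on LC–MS/MS, whatever the proteomics shows.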